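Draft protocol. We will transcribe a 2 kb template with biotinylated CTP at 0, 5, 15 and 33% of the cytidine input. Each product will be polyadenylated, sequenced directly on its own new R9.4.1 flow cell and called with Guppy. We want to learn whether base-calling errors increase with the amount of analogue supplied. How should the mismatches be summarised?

Comments. Carryover between doses is no concern, since no flow cell is reused.

We are measuring a chemical change through the mistakes of a sensor that sees several units at once. Such mistakes can land away from the change, probably on neighbours that were already difficult. Biotinylated C does raise mismatches mostly at error-prone U, so anyone identifying the modified base needs to rank control-normalised positions. That displacement misleads only when location is used as evidence, however. We know our base and ask only whether errors grow, and an error counts towards the total wherever it lands. Ordinary pooling will serve.

1. Call and align all samples with identical settings.
2. Sum the matches and mismatches across the transcript for each sample.
3. Calculate mismatches / (matches + mismatches).
4. Plot this rate against analogue input, with the 0% sample as the baseline.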